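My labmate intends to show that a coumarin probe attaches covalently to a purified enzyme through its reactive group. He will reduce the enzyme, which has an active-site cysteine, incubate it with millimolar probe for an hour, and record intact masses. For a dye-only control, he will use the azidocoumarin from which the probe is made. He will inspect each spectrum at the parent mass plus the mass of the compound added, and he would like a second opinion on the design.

I would change both the control and the search. Millimolar azidocoumarin modifies a reduced bacterial peroxiredoxin within an hour, without any copper or alkyne, so he cannot assume that it will leave his own enzyme alone. With that peroxiredoxin, no adduct retaining the azide appears. A search at the full reagent mass would therefore pass the control as clean, and anyone who did notice new peaks might blame the coumarin.

The most useful change is to make the corresponding aminocoumarin the dye-only control, since it has no azide to react.

If he also keeps an azide tube, he should pair it with a vehicle tube under identical concentrations, buffer, lighting and timing, and then desalt both. He should look for a gain of the reagent's mass minus 28.01 Da, assigned as addition with loss of N₂, and for a drop of 32.06 Da, assigned as sulfur loss. The deconvolution range has to reach below the parent, and the lighter peak must be distinguished from dehydroalanine at −34.08 Da.

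I recommend that he order the aminocoumarin and start once it arrives.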